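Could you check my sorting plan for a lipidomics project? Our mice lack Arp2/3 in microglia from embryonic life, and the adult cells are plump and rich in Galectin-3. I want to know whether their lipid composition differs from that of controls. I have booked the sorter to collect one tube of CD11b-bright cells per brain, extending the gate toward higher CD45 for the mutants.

That tube could give you a lipid profile missing the most altered microglia. After developmental Arp2/3 loss, reactive-looking cells can remain CD45-low while separating into CD11b-high and markedly CD11b-low populations. Extending the CD45 boundary will not recover the dim ones.

Run a pilot first. Take live CD45-positive singlets, remove CD3, CD19, Ly6C and Ly6G events, and display the whole CD11b axis beside a fluorescence-minus-one control. Do not require P2RY12 or TMEM119, which may also decline.

If the CD45-low band contains two populations, collect each in its own tube and normalize lipid amounts to cell number. Record low/(low + high) for every mouse, along with both marker intensities per gate, so you know how much of the population each profile represents. Process Cre-only controls alongside.

Evidence for this split is narrow, so confirm CD11b loss in your own sections. Score it among IBA1-positive cells after checking IBA1 against nuclear PU.1 in both genotypes.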